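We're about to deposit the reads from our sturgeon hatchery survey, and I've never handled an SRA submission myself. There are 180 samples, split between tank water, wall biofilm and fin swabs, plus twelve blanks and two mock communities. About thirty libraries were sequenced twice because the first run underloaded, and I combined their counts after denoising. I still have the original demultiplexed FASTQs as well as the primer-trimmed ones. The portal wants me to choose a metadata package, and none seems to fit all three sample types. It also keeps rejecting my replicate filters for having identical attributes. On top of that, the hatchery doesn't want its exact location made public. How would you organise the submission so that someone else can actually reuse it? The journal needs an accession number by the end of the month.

I'd use one BioProject with separate BioSample batches, since packages can differ within a project. Choose MIMARKS survey water for tank water, microbial mat/biofilm for walls, and host-associated for fins. Blanks and mocks can use the generic metagenome package, clearly labelled as controls, with the mocks' expected composition included.

Register each physical sample once, giving 194 BioSamples with controls. The replicate rejection happens because names, titles and descriptions don't count towards uniqueness, so add a replicate attribute with distinct values, alongside tank and collection date.

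Upload the original demultiplexed FASTQs. For resequenced libraries, attach both runs separately to the same BioSample, because reusers will want to denoise each run independently. Record the sequencing run and primers, and say that the primers are still present.

For location, give the country or an agreed region and enter "missing: data agreement established pre-2023" only if that really applies; otherwise use "restricted access" for coordinates. Check filenames and descriptions for the hatchery's name too.

Put your count table, code and a sheet linking samples to accessions on Zenodo, explaining how counts were combined. Submit this week with release held until publication. Accessions usually arrive within days, you can request a reviewer link, and sra@ncbi.nlm.nih.gov can help if it stalls.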